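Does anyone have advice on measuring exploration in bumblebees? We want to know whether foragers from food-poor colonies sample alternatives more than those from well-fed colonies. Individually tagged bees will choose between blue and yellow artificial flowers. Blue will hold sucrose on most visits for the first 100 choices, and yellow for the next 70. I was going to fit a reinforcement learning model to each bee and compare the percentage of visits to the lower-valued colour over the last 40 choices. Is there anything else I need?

Yes, you need a way to tell sampling from persistence. As soon as yellow's fitted value passes blue's, your measure labels every blue visit exploratory, including visits by a bee that is just continuing her routine. In a basal ganglia model with slowly changing habits, giving habit more influence raises this measure dozens of choices after a reversal. That is a reason to check your bees, and using the last 40 choices doesn't spare you the job.

Start by computing the difference between feeding groups twice, once on the plateau before the colours swap and once in your late window. On the plateau, habit and value both favour blue, so the score is easier to defend there. If the food-poor bees are higher by a similar amount in both periods, report that this favours generally more random choice. If they are higher only afterwards, with strings of blue visits, fit both habit and slow relearning. With too few visits to judge, give both the habit and exploration readings.

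For the fitting, try a choice trace first:

1. Update the visited colour's value with Q ← Q + α(r − Q), where r is 1 for sucrose and 0 for none. Allow different α for positive and negative errors.
2. Start both colours' traces at zero. After every visit, apply H ← H + η(c − H), with c = 1 for the visited colour and 0 for the other.
3. Fit P(blue) = logistic(βΔQ + κΔH), with both differences as blue minus yellow. Leave η free so that the trace can fade slowly.
4. Compare models in which feeding affects κ (habit weight), β (lower means more random) or α (learning rate).

The two-period comparison and the trace are both still unproven, so simulate bees on your schedule that differ only in habit, only in randomness or only in learning rate. Put them through every stage, including your original percentage. Unless the analysis picks out which is which, publish the percentage as a "lower-value choice rate" and set out those explanations alongside real sampling.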